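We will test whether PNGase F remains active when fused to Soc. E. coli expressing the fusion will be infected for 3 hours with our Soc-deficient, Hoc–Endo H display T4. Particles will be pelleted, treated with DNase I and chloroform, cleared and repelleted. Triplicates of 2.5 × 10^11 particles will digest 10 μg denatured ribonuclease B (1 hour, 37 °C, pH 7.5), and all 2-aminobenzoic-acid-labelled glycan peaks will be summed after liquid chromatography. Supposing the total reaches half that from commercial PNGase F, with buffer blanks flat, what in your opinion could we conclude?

You could conclude that the particles release glycans, but not that Soc–PNGase F is active.

Could something else in the preparation do the releasing? Ordinary T4 and E. coli debris would not be expected to, but this phage also displays Endo H. Ribonuclease B carries high-mannose glycans, which are ideal Endo H substrates. Although pH 7.5 is above that enzyme's optimum, residual activity from so many particles could readily account for your signal. Its products have reducing ends and take up 2-aminobenzoic acid, so summing all peaks counts them too. Buffer blanks cannot reveal this.

The two enzymes do leave different products. PNGase F releases Man5–9GlcNAc2, whereas Endo H releases Man5–9GlcNAc1. Identify the peaks by mass or against separate digests with each enzyme, and include the same phage grown without the Soc fusion. Because Endo H can also trim glycans that PNGase F has released, the cleanest test uses denatured fetuin, whose complex N-glycans resist Endo H. Release from fetuin only by fusion-bearing particles would establish activity.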